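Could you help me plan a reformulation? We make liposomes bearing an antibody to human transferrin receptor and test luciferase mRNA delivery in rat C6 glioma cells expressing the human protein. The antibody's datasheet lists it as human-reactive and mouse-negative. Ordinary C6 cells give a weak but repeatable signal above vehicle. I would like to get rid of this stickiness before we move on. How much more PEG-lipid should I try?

Find out whether that signal can be blocked before changing the lipids. C6 cells have their own transferrin receptor, and a mouse-negative antibody may still bind the rat protein. If yours does, extra PEG could weaken useful targeting while you chase stickiness that was never there.

1. Plate ordinary and engineered C6 cells. Give each line vehicle, targeted liposomes, and targeted liposomes with an excess of the same antibody in free form.
2. Start the free antibody one hour before dosing and maintain it throughout. Use a concentration series to find where inhibition levels off.
3. Read luciferase, normalize to protein, and remove each line's own vehicle blank. Keep this sensitive readout, since a count of positive cells can miss weak delivery.
4. Take the unblocked value, U, and the blocked value, B, for each line. Calculate receptor-dependent delivery as U − B and its fraction as (U − B)/U. Use blocked engineered cells as the background for the engineered line.
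5. Include a free isotype antibody, which should have no effect, and liposomes bearing an irrelevant antibody, which should read close to B. Stain ordinary C6 cells with your targeting antibody as well.

Your decision rests mainly on the ordinary C6 wells. If competition reproducibly removes most of their signal, the rat receptor is probably responsible, and only the remainder is a reason to reformulate. Knockdown would be needed to confirm that assignment. If competition changes nothing and both lines take up the irrelevant liposomes similarly, your original control is sound and a PEG series makes sense.

I cannot predict which you will see. Evidence for this kind of cross-species delivery is narrow, it depends on the antibody and host, and liposomes can have considerable nonspecific uptake. For now, record the signal as independent of the human receptor, with rat receptor binding and nonspecific uptake both possible.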